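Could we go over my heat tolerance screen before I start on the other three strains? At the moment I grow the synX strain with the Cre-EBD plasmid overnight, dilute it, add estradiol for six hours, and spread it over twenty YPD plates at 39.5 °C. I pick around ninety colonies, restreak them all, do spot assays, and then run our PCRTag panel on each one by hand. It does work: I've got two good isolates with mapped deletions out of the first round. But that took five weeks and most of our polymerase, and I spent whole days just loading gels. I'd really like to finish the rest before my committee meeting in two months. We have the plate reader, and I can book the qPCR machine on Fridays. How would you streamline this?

I'd rank by phenotype first and genotype only the best six or so per strain. Running the panel on all ninety is your big avoidable cost, and this cuts that work by over 90 percent.

Many of your picks may also be unrearranged, even if uninduced plates are blank, because cells that escape Cre avoid its damage. Your first round's gels give a rough check, though they miss inversions. If most had intact tags, add a Cre reporter, provided you can get one this week and your strains are ura3 leu2. Cre flips a URA3/LEU2 cassette between wild-type loxP sites, making cells Leu+, so heat selection on medium lacking leucine gives fewer colonies, strongly enriched for rearrangements. Otherwise stay with YPD and be ready to genotype further down your ranking.

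Keep the induction and heat selection, and run the three strains a day or two apart. First spot each parent at 39, 39.5 and 40 °C, because their limits may differ, using synthetic complete medium if you add the reporter. Split each induction into two or three independent cultures so your winners are less likely to be siblings.

Pick colonies straight into 96 well plates of YPD, including parent wells, blanks and your two good isolates. Grow overnight at 30 °C and freeze a copy in 15 percent glycerol. Dilute to about OD600 0.05 and record shaking growth curves at 39.5 °C for 24 to 48 hours. Use a clear breathable seal and scatter the controls, since edge evaporation and uneven heating can create false winners. If the reader can't hold temperature or distinguish your two isolates from their parent, pin dilutions onto agar at 30 and 39.5 °C instead.

Restreak only the top twelve per strain, confirm loss of the Cre plasmid, and do your usual spot assays at both temperatures. Take the best six to PCRTagging on Fridays, even with the reporter, since it records only Cre activity. Use 5 to 10 µL SYBR reactions and score by Cq and melt curve in place of gels. Validate the primers this Friday with parent DNA, water and your known deletions. Start with one tag per nonessential loxPsym segment, then fill in around losses. Order the master mix now. If the panel is still large, sequencing the finalists may be cheaper, and it also finds inversions and duplications, so keep strong isolates with intact tags as candidates.

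Allow week one for pilots, two and three for selection and ranking, four and five for confirmation, and six for genotyping. That leaves about two weeks spare before your committee meets, or about one if you add the reporter.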